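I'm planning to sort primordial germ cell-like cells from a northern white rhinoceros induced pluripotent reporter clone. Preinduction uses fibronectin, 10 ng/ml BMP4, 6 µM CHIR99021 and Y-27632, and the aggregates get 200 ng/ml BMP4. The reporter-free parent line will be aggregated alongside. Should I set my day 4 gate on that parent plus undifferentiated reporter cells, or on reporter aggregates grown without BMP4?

Most people would worry that aggregation changes autofluorescence, but your parent cells will be aggregated too, so that is covered. Look instead at what your proposed blank receives before it is split from the other samples.

Whatever is supplied upstream can go on acting after you stop adding it, so the "without" sample behaves as though treated. Enzymologists meet this when a trimmed helicase separates DNA strands in ATP-free buffer, probably using nucleotide that it has held through purification and dialysis.

Your equivalent is the preinduction, which probably gives some lines all the added BMP they need. BMP4-free aggregates could then contain a large, real positive population. A gate drawn above it would exclude the cells you want, and you might abandon a good clone. There is no evidence that leftover protein is responsible here, so don't count on extra washing.

Take your first option, and gate on the parent and undifferentiated cells. Grow the BMP4-free aggregates anyway, as a possible working condition and never as a negative control. After BMP4 plus a WNT agonist, more BMP4 can reduce induction, so zero might beat your planned dose. The evidence is limited to one line, so compare 0, 20 and 200 ng/ml in your clone with equal replication. Sort from whichever does best on percentage and yield, and confirm SOX17 and NANOS3 expression with reduced SOX2.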